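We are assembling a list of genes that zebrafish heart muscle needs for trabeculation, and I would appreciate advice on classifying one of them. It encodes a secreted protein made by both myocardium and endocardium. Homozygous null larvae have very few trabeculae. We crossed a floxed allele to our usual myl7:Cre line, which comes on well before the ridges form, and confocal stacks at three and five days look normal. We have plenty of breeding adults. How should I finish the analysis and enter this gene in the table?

Enter it as unresolved for now. Your stacks show that this genotype makes trabeculae, but they do not show that the muscle lacked the protein. Early Cre expression can leave a substantial minority of cells undeleted, and their secretion may cover for the others. An entire phenotype can stay hidden until another driver is used, even one that acts later.

First, and most importantly, measure loss as trabeculation begins, at two to three days. Use an in situ probe confined to the floxed exon, or quantify that exon in sorted cardiomyocytes against Cre-negative siblings. Whole hearts include other cell types, and a color-switch reporter only describes its own locus. For a deleted allele fraction p, between max(0, 2p − 1) and p of cells are null. Deleting three quarters of the alleles therefore leaves a quarter to a half of the cells with a functional copy.

Second, repeat with an independent myocardial driver and measure its deletion too. Include Cre-only siblings, treated identically if the line needs induction. If deletion is partial, put the floxed allele over your null so that each cell needs only one recombination event.

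Third, score what the null larvae lack, using ridge number and coverage at several ages. Concentrate on ridges formed after each driver becomes active, and give the fraction of larvae affected.

Fourth, if the lines disagree, compare how thoroughly and where they delete. In particular, exclude endocardial recombination. An endocardial requirement could also coexist with a myocardial one.

Finally, use this table note: "Trabeculation appeared normal in myl7:Cre; flox/flox larvae at three and five days. Deletion is unverified, so a myocardial requirement is not excluded." Change it to "dispensable" for those traits and ages only after showing timely, near-complete loss, ideally with agreement between lines.

This caution comes largely from mouse work, where findings are mixed, so use the deletion measurements to check whether it applies to your fish.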